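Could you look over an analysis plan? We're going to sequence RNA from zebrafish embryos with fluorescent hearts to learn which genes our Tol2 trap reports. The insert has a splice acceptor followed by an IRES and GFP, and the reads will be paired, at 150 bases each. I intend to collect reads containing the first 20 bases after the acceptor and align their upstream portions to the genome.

Search with the start of the GFP coding sequence as well. An IRES trap can fluoresce while splicing to a cryptic acceptor beside the reporter, which would delete your 20-base tag. Whether zebrafish do this is unknown, but GFP survives either splice.

Confirm that the GFP tag has no genomic match, then search both orientations. Follow each hit upstream until it leaves the cassette, trim the cassette bases, and map at least 15 host bases. Keep your original search for the designed junction, and assign genes from whichever junctions the reads contain.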